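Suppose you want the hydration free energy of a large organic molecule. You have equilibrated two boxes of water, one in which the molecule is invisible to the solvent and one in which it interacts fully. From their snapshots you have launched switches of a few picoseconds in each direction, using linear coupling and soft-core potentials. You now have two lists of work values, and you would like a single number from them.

A number taken straight from those lists may be biased and look more precise than it is. Water lingers inside the appearing molecule and gets forced out late, wasting work and separating the two distributions.

So keep soft-core, but rerun with enveloping distribution sampling, from decoupled A to coupled B:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], with β = 1/kT.

Two choices matter most, and both use the mean μ and standard deviation σ of ΔU = U_B − U_A in your two boxes. First, move the offset: E = (1−λ)μ_A + λμ_B. Second, make s negative, starting at −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Now lingering water holds ΔU above the target, which strengthens the coupling and opens the cavity sooner.

Drive λ linearly both ways, count the changing offset in the work, apply the Bennett acceptance ratio, and add μ_B. Half the sum of the mean forward and backward work should fall below your original value. If the forward and negated backward distributions still barely touch, switch more slowly.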